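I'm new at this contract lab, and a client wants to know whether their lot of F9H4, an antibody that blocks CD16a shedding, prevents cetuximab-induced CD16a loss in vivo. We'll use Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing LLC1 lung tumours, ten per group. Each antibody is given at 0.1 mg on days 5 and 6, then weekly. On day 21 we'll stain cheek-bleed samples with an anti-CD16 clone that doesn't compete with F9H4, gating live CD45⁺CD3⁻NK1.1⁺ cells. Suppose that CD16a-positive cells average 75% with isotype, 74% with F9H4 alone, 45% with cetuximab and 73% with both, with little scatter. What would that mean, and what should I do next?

Surface staining is a fair measure of receptor loss when the gate holds the right cells and the treatment leaves the detection epitope available. My CD3-negative, NK1.1-positive gate selects NK cells without relying on CD16 itself. These mice express human CD16a, and the gate excludes the neutrophils whose CD16b could confuse the stain. F9H4 doesn't compete with my detection clone, and on its own it gives 74% against 75%, so I see no sign that it distorts the measurement.

Could cetuximab simply be hiding the receptor with its Fc? Monomeric IgG binds CD16a fairly weakly and should largely come off during washing. The combination group also receives the same cetuximab dose and stains normally. Masking would therefore need F9H4 to displace cetuximab while leaving my detection clone unaffected, which is possible but less economical than its known action on shedding.

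I also wonder about sampling blood, since cetuximab meets its human target in the tumour. If cetuximab had done nothing to circulating cells, the sample would have been uninformative. But a 30-point drop gives me a clear effect to prevent in the very compartment I am measuring. Selective departure of CD16a-positive cells could contribute, so I cannot claim to have observed cleavage directly, but the client's question concerns loss, and the mechanism is already attributed to the antibody.

The four groups supply the comparison I need. Cetuximab costs 30 points without F9H4 and only one point with it. With ten mice per group and little scatter, chance is an implausible explanation, and the unchanged baseline argues against F9H4 merely adding an independent increase.

I would conclude, with good confidence, that this lot almost completely prevents cetuximab-induced loss of CD16a-positive blood NK cells at day 21 in this model. My next step is to report that to the client, with the individual mouse values and the treatment interaction from a two-way analysis. No further experiment is needed.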